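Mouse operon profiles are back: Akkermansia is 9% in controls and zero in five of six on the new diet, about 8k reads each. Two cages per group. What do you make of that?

It may well be a real drop, but confirm the zeros first, and with two cages per group you can't yet credit the diet. Operon profiling can miss an abundant genus in some samples while detecting it in others, so neither 8,000 reads nor the positive controls put a ceiling on it. This may not affect your kit or strain, so check.

- Diet is my best bet, since Akkermansia responds strongly to fat and fibre.
- Cage history could look identical because cagemates share microbes. Test any baseline pellets, and check where the positive mouse lived. Negative cagemates could mean suppression despite exposure, missed detection, or stray reads if its count is tiny.
- A batch effect matters only if the groups were processed separately. If so, re-extract a few together.

Run Akkermansia and total bacterial qPCR on the existing DNA, including control mice and blanks. Until then, report "not detected" without a percentage. If the fall holds, repeat with five or six cages per diet, mixing bedding beforehand, confirming baseline carriage and analysing by cage.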